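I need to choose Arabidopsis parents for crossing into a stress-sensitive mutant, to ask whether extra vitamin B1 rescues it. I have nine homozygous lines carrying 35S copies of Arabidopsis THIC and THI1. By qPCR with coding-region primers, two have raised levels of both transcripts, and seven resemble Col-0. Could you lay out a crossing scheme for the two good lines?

Choose parents from all nine before crossing. Your primers count native and transgenic RNA together. Native copies apparently get turned down, even THI1, which lacks THIC's riboswitch, so ordinary totals can accompany over tenfold more free thiamin.

Assay a transcribed region unique to each transgene, confirming that Col-0 gives no signal. Measure free thiamin, its monophosphate and its pyrophosphate separately by LC–MS/MS. Cross independent lines with active transgenes and the best vitamin profiles, checking the molar sum too, since total B1 rises much less. Then select descendants homozygous for the mutation and transgenes.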